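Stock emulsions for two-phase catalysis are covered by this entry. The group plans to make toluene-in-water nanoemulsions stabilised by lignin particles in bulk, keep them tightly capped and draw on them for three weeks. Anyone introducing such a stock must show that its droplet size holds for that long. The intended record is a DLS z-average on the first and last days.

1. Reserve three vials for each date, so that ageing can be distinguished from ordinary scatter.
2. Examine them by both analytical centrifugation and DLS. Copolymer-stabilised dodecane droplets grow during weeks of storage while their z-average remains almost where it began, and it is possible that our stocks do too.
3. Use solvent-compatible cells and identical centrifuge settings on both dates, with toluene's density of 0.87 g/cm³. The lignin shell is left out of that figure, so read the output as a before-and-after comparison.
4. Draw the first-day and last-day volume-weighted distributions on one graph. This makes a displaced peak, a tail of large droplets or an additional population easy to see.
5. Log each distribution's standard deviation with its mean, to put a number on broadening. Log DLS polydispersity as well, as a cruder indicator.
6. Retain DLS, with polydispersity, for later three-week checks only where the two techniques agree for that recipe.
7. If the width or the share of large droplets rises by more than the vials differ, reject the three-week holding time, even with an unchanged z-average, and prepare that stock fresh.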